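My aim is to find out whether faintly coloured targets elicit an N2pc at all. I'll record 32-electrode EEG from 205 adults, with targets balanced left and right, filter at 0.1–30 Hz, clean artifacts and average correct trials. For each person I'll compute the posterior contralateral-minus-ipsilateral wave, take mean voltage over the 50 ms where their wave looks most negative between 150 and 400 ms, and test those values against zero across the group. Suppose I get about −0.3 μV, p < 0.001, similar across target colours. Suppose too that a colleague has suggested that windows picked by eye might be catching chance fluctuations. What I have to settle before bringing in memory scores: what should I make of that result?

My colleague's point turns on what this procedure would give with no N2pc at all. Each person's difference wave would wander around zero, and 150–400 ms holds five non-overlapping 50 ms windows, plus all those in between. The most negative will nearly always fall below zero. The lowest of five independent values averages about 1.2 standard deviations below their mean, so noise of roughly 0.25 μV per window, which is quite plausible, would produce my entire −0.3 μV.

Having 205 people doesn't help, because everyone's bias points the same way and a larger sample just shrinks the p-value. Balancing sides doesn't remove it, and similar noise would give similar values across colours.

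I need a measurement independent of the selection, such as a conventional 200–300 ms window for everyone, or windows chosen in half of each person's trials and measured in the other half.

A real N2pc may be there, but this result doesn't establish one. I'll redo the test with the fixed window before bringing in memory scores.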